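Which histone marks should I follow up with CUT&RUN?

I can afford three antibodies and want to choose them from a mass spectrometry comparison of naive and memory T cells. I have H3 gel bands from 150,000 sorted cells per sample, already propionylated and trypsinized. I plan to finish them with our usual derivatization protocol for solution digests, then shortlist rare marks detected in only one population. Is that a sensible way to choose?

The usual finish, 1% phenyl isocyanate for an hour, labels gel-extracted peptides incompletely. Their signal splits, so a rare mark could seem absent and misdirect your antibody purchase. Don't count on extra time alone. Extract without formic acid. In a fume hood, add 3 µl of fresh 5% (v/v) phenyl isocyanate in acetonitrile to 10 µl of peptides buffered at pH 8.5, then incubate for 90 minutes at 37 °C. These conditions come from one laboratory, so check a spare band for unlabeled peptides before committing your samples.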